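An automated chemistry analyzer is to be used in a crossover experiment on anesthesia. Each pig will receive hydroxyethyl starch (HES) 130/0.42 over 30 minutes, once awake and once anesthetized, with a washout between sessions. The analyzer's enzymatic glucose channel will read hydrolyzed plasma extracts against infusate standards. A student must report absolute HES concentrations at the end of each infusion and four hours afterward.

Question 1. At which sampling time will the analyzer underestimate HES?

Answer. It will read low at both. Its enzymes detect only unsubstituted glucose, whose share of the circulating polymer falls mostly during infusion, as cleavage and clearance proceed. Neither automation nor using each pig as its own control restores the absolute concentration.

Question 2. What should the student measure and report?

Answer. She should take samples and standards through hot alkali, ethanol precipitation, acid hydrolysis, and neutralization, then test each hydrolysate with both the analyzer and o-toluidine. The latter measures total glucose and supplies the HES concentration to report. It should be roughly 15–30% higher at both times. Evidence for that range is narrow, so she should determine the gap in each session. Substitution equals one minus the ratio of unsubstituted to total glucose.

Question 3. Which sample can establish that the assays agree?

Answer. She needs ice-cold blank plasma, spiked with infusate and processed immediately. The end-of-infusion sample already contains altered starch, so matching the assays there would erase a real difference.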